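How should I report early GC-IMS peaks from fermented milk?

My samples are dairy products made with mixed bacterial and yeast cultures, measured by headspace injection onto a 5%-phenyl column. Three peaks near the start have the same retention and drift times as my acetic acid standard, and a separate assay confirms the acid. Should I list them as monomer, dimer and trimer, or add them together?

Before doing either, run a similar product that has little yeast activity and at least as much assayed acetic acid. Spiking your matrix at matched pH also works. If the peaks don't show up or increase, they probably aren't the acid. Your assay can't settle this, because dairy containing as much as 700 mg/L may produce no acid peaks at all.

Your double match can't settle it either. Ethyl acetate can sit on two acid peaks and diacetyl on the third, and mixed cultures can make both. Experience is limited and inconsistent: some labs resolve all three on your column type, and higher sensitivity or more acid can give true peaks. Work through the rest on your own instrument.

1. Inject those three compounds and ethanol one at a time, and map them before naming any monomer, dimer or trimer. Plentiful ethanol leaves streaks for 100 seconds or more at around 1.05 and 1.14 times the reactant ion drift time.

2. If the matrix test went against the acid, give tentative new names only to peaks that match your ester or diacetyl. Mention the overlaps and take the acid figure from your assay.

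3. Get GC-MS if you can. A scan starting above m/z 47 to dodge ethanol also drops the acid's best ions (43 and 45) and the ester's (43). You'll have less trouble confirming diacetyl.

4. If you have overlap and suitable hardware, step the drift tube from 60 to 140 °C using 50 ppm acetic acid mixed with 0.1 ppm diacetyl. Warming shortens diacetyl's drift time relative to the acid. Don't skip temperatures, as it can cross different acid peaks along the way, and look out for a mixed dimer. Use the lowest cleanly resolving setting, which may be about 120 °C. Hotter runs are noisier and not necessarily more sensitive. For coelution with either aroma compound, a polar column should work.

5. At your final temperature, inject the standards again and make sure separation survives in a sample rich in ethanol. Verify ethyl acetate on its own too.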